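Dear student,

A tiny drop of tracer, injected into a newborn mouse's descending nerve tract, labels cortical neurons that project there but misses the earliest-born group. Assign all unlabelled cells to the other projection class, and the apparent birth order can reverse. Identifying that class with its own injection exposes the leftovers.

Any tool presumed to reach everything can mislead like this, which brings me to your proposal.

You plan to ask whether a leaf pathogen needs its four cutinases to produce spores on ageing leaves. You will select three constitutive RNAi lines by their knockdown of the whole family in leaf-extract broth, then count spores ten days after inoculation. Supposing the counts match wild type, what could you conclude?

You too are presuming full reach, and missed members would carry on unnoticed. Your construct corresponds to the tracer, and any gene still active in leaves to the overlooked neurons. Normal counts could then make you dismiss enzymes that were there all along, so they would not show that the family is unnecessary.

Unlike the tracer's gap, yours depends on growth conditions. Genes silenced in broth can escape, or overshoot wild type, inside the host. Please choose your lines from infected leaves, sampled early and around sporulation in at least three replicates. Compare each transcript with wild type of the same age, using fungal reference genes. If one cutinase escapes in every line, redesign the construct or leave that gene out of your claim.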